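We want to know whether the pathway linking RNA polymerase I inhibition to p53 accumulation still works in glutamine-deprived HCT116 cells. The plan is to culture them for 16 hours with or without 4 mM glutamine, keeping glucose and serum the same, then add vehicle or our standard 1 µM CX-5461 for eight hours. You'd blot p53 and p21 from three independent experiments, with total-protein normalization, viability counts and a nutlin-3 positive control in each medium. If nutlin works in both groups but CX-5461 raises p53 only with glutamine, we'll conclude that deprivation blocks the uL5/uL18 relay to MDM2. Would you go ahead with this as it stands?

Your controls handle several concerns. Viability counts would reveal substantial cell death, total-protein normalization avoids a starvation-sensitive housekeeping protein, and a nutlin response shows that deprived cells can still make p53 and accumulate it when MDM2 is blocked. But nutlin acts at the last step, so it cannot tell you what signal CX-5461 sends to MDM2 in either medium.

Once inside the cell, CX-5461 does more than inhibit Pol I. It also poisons topoisomerase II and causes replication-associated DNA damage, which at 1 µM can raise p53 through ATM and ATR without needing uL5 or uL18. Sixteen hours without glutamine is likely to reduce DNA replication considerably while leaving the cells viable. Fed cells could therefore suffer damage and raise p53, deprived cells could largely escape it, and both would respond to nutlin. That is exactly your predicted pattern, with no change in the relay.

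The intended route has a similar ambiguity. Pol I inhibition signals by diverting newly made uL5, uL18 and 5S rRNA from ribosome assembly to MDM2. Starvation can suppress both rRNA and ribosomal protein synthesis, leaving little assembly to interrupt. An intact relay would then receive almost no new input. Three repeats would simply reproduce either effect.

The risk of wrongly declaring the relay blocked is substantial, so I would not go ahead as it stands. Use about 5 nM actinomycin D as the main trigger, since it preferentially inhibits Pol I with little DNA damage, and keep the nutlin arms. Confirm by uL5 knockdown that the response in fed cells needs the relay, and measure 47S pre-rRNA with and without drug in both media. If transcription falls substantially in deprived cells and p53 still fails to rise, impaired signalling through the relay becomes a reasonable reading. If transcription is already shut down, the drug has not tested it.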